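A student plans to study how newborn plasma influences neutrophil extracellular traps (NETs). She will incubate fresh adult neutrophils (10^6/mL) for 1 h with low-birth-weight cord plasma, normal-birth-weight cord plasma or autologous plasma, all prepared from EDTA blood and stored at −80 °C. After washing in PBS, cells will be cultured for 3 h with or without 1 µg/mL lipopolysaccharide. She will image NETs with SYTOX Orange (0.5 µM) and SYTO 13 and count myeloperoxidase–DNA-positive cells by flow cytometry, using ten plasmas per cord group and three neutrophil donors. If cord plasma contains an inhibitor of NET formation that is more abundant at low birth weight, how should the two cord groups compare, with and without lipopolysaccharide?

Lipopolysaccharide should drive neutrophils pretreated with autologous plasma to release NETs over 3 h, increasing extracellular SYTOX Orange-stained strands and myeloperoxidase–DNA-positive cells. An inhibitor whose effect persists through washing, as this design requires, would blunt that response more strongly the more of it the plasma contains. Unstimulated neutrophils make few NETs, leaving little to suppress.

EDTA might seem a worry because it binds the calcium and magnesium that support neutrophil adhesion and activation. However, all three plasmas contain it, the wash removes most of it, and ordinary culture medium restores these ions before the response is measured. It should therefore not create a difference between the cord groups.

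Without lipopolysaccharide, both cord groups should show low, similar NET levels, close to the autologous control. With lipopolysaccharide, the low-birth-weight group should show fewer NETs and fewer myeloperoxidase–DNA-positive cells than the normal-birth-weight group, giving the expected order within each donor of autologous highest, normal birth weight intermediate and low birth weight lowest.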